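A cell biologist would naturally assume that mouse cells immortalised with large T, a protein that restrains the damage regulator p53, cannot mount a p53 response. Yet severe, lasting DNA damage can still switch on its target genes, probably because enough p53 escapes.

A speech scientist might equally trust software told to cancel the small variations in vowels played back to a speaker. Much of the variation can get through, probably because tracking and filtering are imperfect. The mechanisms differ, but both people have treated suppression as removal. Take that thought into yeast.

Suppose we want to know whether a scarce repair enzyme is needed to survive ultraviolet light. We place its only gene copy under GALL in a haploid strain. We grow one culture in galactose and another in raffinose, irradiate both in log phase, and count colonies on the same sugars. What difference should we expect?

Notice that our "without" condition still contains the gene. Whenever a little activity goes a long way, a suppressed sample can behave like a working one. Our enzyme is the restrained p53, or the uncancelled sound. The survival gap may therefore be small, and we could wrongly call the enzyme dispensable.

Now for something analogy cannot tell you. GALL gives roughly a fiftieth of GAL1's induced output, but more background in raffinose. Shortening it probably spoils Gal80 repression by breaking up two adjacent Gal4 sites. So choose the promoter by its raffinose signal, using a stable single-copy reporter and subtracting reporter-free cells, with full-length GAL1 as first candidate. Then irradiate a deletion strain alongside, and call the raffinose culture enzyme-free for this purpose only if the two match.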